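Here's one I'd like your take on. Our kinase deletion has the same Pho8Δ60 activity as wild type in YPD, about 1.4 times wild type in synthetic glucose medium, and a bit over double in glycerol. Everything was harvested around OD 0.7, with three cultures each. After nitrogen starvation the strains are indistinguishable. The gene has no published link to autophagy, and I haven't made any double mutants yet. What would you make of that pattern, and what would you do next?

My best guess is that the kinase restrains basal autophagy, directly or through nutrient signalling, while starvation releases the brake in both strains. Fast division dilutes activated Pho8Δ60, which could hide the increase in YPD even if the strains grow equally fast. Strong TORC1 and PKA activity could also mask it there. Almost as plausible is a metabolic defect that leaves the mutant mildly starved, or simply slower growing, in poorer media.

I would first measure doubling times in all three media. If the mutant takes twice as long in glycerol, dilution could explain nearly everything. Keep cultures in log phase for several generations before assaying, since equal OD doesn't rule out carryover from a saturated starter.

Next, delete ATG1 in both backgrounds and repeat in synthetic glucose and glycerol. The difference should disappear if it is autophagy. Before calling YPD negative, arrest YPD and synthetic glucose cultures with 200 mM hydroxyurea for four and eight hours, which normally leaves TORC1 active. If dilution hides flux, mutant activity should climb while wild type stays flat. Confirm with Pgk1-GFP processing, and add back wild type and kinase-dead alleles to exclude a background mutation and test whether catalysis matters.

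If that holds, blot for Sch9 or Rps6 phosphorylation and Atg13 mobility. Reduced phosphorylation points to TORC1 or something upstream, whereas no change would send me towards PKA, Snf1 or the Atg proteins themselves. Also try 30, 60 and 120 minutes of starvation, since a late endpoint can hide faster induction.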